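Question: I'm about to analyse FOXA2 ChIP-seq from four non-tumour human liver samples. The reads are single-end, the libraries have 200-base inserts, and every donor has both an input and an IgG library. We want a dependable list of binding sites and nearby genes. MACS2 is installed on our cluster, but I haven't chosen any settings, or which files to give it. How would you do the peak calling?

Best answer: You have several candidates for what counts as "nothing there", and that choice is part of the statistical test. Any blank that understates the real background lets noise through, while one that overstates it hides signal.

Your candidates are input, IgG and the ChIP's own surroundings. They can give very different lists, and input can give the longest, even around eight times as long as with no control. Sparse or uneven control coverage is probably responsible. You could end up naming thousands of doubtful FOXA2 targets, although the evidence is too slight to say that your inputs will behave this way.

Don't take a matched input on trust, then. Make three runs per donor, with input, with IgG and without `-c`. Give all three `--nomodel --extsize 200 -q 0.05` and the same genome size, and remove blacklisted regions. Fixing the length matters, because a bad automatic estimate can inflate counts by itself.

Next, split the peaks into shared and run-specific sets. For each set, check how far summits rise over flanking ChIP coverage, and whether the forkhead motif is more frequent than in matched random regions. Keep a control that mostly removes artifacts or adds convincing peaks. If its additions are mostly flat and motif-poor, use the no-control calls, less any with a clear matching pileup in the control. Treat all four donors alike, and confirm that established targets remain before annotating.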